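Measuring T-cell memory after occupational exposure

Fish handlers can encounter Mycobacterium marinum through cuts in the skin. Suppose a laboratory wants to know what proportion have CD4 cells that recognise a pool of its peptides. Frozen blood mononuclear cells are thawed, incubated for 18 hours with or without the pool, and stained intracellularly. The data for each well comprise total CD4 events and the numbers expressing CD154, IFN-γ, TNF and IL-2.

The choice of marker matters most. CD154 can be plentiful without antigen after overnight culture. Subtracting the control removes average background but leaves its sampling noise and any non-specific activation caused by stimulation. Many unsensitised people may therefore appear positive.

Instead, count CD4 cells expressing at least one of the three cytokines, and tabulate cells bearing only CD154 separately. Enter each person's positive and total counts from both wells into MIMOSA, a Bayesian mixture model. A one-sided Fisher's exact test with Benjamini–Hochberg correction is a reasonable substitute. A responder must meet a false discovery rate of 0.01 or less and reach at least triple the control frequency. With a background of 0.02%, for example, the stimulated well needs 0.06% as well as significance. Some weak responses will be missed.

The concern about CD154 rests on limited tuberculosis work, with mixed findings between laboratories. Test it for these peptides by processing known positive and unexposed local donors identically. Because mycobacteria share antigens, even a convincing response does not identify the sensitising species.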